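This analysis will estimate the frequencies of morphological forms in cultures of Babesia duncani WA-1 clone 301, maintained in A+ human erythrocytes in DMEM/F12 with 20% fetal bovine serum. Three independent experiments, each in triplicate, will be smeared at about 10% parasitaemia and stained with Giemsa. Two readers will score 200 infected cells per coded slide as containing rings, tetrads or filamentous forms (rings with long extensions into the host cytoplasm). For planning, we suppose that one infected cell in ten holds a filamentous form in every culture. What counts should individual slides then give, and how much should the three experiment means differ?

Let's follow a cell onto the slide and ask what could make or erase a filament. The medium and serum may influence morphology, but they are part of the condition we are describing. Spreading and drying can distort cells, although stretching enough parasites to rival a 10% frequency should also leave visibly deformed erythrocytes aligned with the smear. Reading intact cells in the monolayer keeps that small. Methanol and Giemsa could leave the finest extensions faint, but our category is defined by long extensions visible with this stain, so we have little reason to adjust the assumed frequency.

That leaves sampling. With 200 infected cells and a probability of 0.1, we expect 20 filamentous forms, with a standard deviation of √18, or 4.2. Three slides give 600 cells per experiment, so each mean has a standard error of 1.2 percentage points. A second reader adds to that sample only by scoring different cells.

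We should therefore see about 12 to 28 filamentous forms on roughly 95% of slides. Experiment means should mostly fall between 7.6% and 12.4%, with the highest and lowest typically about two percentage points apart, and more than four apart only about one time in twenty.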